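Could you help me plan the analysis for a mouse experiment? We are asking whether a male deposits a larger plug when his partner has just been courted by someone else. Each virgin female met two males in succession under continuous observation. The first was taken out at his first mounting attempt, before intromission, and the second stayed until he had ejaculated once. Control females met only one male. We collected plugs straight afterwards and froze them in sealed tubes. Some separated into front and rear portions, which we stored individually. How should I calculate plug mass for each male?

The deciding detail is that your first male left before intromission, so he deposited nothing. Every plug came from one ejaculation by a known male, and you can weigh it and assign it directly.

Had both males ejaculated, the separated plugs would be a problem. The portion at the cervix can hold both males' material, with only part of the second male's plug lying behind it. You would then enter both individual masses as missing and measure plug size in separate single matings. Your females met two males but received just one ejaculate, so the ordinary procedure applies.

1. Match each tube to its female and to the male that ejaculated, using your observation log.
2. Thaw and handle all samples in the same way. Keep tubes closed until weighing, since small portions dry quickly.
3. Weigh every portion on the same balance, and record its mass and its original position.
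4. Add the front and rear masses for each separated plug. For an intact plug, use its single weight.
5. Assign that total to the second male in the courtship treatment, or to the only male in the controls. The male that merely courted is part of the treatment and needs no plug entry.
6. Compare total mass between treatments, keeping both separated and intact plugs. If any male was used more than once, account for his repeated measurements in the model.

You do not need labelled diets to establish origin, because your observations have already established it. Nor would seminal vesicle mass be a useful substitute here, since you have a direct measurement of the plug each male left under the conditions you care about.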